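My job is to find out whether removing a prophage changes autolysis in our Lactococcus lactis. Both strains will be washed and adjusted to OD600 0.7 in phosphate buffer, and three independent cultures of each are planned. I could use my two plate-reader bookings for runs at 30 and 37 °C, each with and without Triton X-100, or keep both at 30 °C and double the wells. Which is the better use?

The obvious worry is unequal starting density, but the adjustment to a common OD deals with that.

What bothers me more is resting a general verdict on one comfortable temperature. Something that becomes limiting only under pressure will seem irrelevant without that pressure, however often I measure it. I remember the gels used to bring blood vessel cells to brain organoids. Tested alone, dense gel looks inferior, and its advantages emerge only with real tissue and shaking.

Plain buffer at 30 °C is my version of the gel tested alone, and both strains may scarcely lyse. Adding Triton doesn't reliably help. It speeds lysis but can wipe out a difference between strains, perhaps because that difference lies in the membrane. Doubling the wells could just make me more confident in a false negative.

I'll take the two temperatures. Each suspension gets split four ways, with and without 0.05% Triton at 30 and 37 °C, and I'm naming detergent-free 37 °C as a main comparison now. Its value is known from just one strain family, so I can't promise a gap. I'll read every 15 minutes, calculate 100 × (1 − ODt/OD0) after subtracting blanks, and judge the strain difference against the scatter between cultures. Then I'll book another day to repeat it.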